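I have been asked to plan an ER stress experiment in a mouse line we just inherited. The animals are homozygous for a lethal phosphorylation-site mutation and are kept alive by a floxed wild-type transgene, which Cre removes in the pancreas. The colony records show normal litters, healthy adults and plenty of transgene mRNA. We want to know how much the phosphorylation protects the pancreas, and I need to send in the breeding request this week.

My first thought was to call the Cre-negative homozygotes wild type, but growing up may take far less pathway activity than surviving acute stress. Severalfold extra mRNA can yield little extra protein, and the mutant protein is still there to compete. These mice could die at a dose that normal mice tolerate, making deletion look less important than it is. I will request heterozygous transgene carriers too, and use the Cre-negative ones as littermate controls because they keep an endogenous wild-type allele. I will analyze rescued homozygotes separately as possible partial loss-of-function mutants.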